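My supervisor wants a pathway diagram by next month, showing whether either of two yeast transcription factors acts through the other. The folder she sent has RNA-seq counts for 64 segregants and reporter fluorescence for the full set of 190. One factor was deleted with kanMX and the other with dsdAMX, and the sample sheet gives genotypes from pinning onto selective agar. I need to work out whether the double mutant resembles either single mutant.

Every arrow I draw depends on which strains really are double mutants. The weak column is dsdAMX, since D-serine plates can mislead far more often than G418 plates. If single mutants have slipped into my double class, it will resemble them, and I might infer masking that isn't there. Good control spots and Mendelian totals wouldn't exclude this.

I can start today with the counts. Each supposedly deleted gene should show only background signal, and I'll also look for silent genes in strains listed as intact. That gives me a local error estimate, which I need because typical rates aren't well known.

But most strains have no reads, so the real task is colony PCR of that locus across the whole reporter collection. I'll use an outside primer plus cassette-specific and gene-specific primers yielding separate sizes, with parental and water controls. About 30 varied strains will get a kanMX check as well.

I'll resolve contradictions from single colonies and see whether they concentrate among kanMX carriers. Then I'll build the diagram from a new column of confirmed genotypes, omitting unsettled strains.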